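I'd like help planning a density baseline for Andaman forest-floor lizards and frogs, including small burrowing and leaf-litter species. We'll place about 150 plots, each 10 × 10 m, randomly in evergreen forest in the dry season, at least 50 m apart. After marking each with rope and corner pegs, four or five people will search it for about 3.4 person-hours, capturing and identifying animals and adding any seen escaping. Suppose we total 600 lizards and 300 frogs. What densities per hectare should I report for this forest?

The detail that matters is that your plots are bounded only by rope. Skinks and frogs can leave while you peg the corners, and then during the 40–50 minutes that your team spends disturbing the litter. In a 10 × 10 m plot, 64% of the ground is within 2 m of an edge. Adding visible escapes recovers some animals, but small species slipping out beneath the leaves will go unseen, as will burrowers retreating downward. These losses all push the count down, and having 150 plots will not average them away.

You will have searched 1.5 ha, so the arithmetic gives 400 lizards and 200 frogs per hectare. Those are minimum observed densities. True densities are likely to be higher, perhaps substantially, and the totals cannot tell you by how much. Species composition will also be skewed toward conspicuous animals.

Since you are still planning, I would enclose each plot before searching it. Approach quietly, quickly raise a smooth plastic fence with its lower edge buried, and then clear the litter, logs and loose topsoil from the edges inward. Record successive passes separately so that the decline in captures lets you estimate what remains. If fencing every plot is too costly, fence a random subset to estimate the shortfall in open plots. Report the resulting figures as dry-season densities, with confidence intervals based on variation among plots.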